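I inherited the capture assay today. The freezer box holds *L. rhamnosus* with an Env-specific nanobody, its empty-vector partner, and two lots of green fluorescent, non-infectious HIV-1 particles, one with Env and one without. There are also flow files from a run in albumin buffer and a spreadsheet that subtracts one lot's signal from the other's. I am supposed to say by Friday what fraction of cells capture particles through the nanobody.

A bacterium turns green whenever particles stay attached, whatever holds them there. These particles bud from producer cells and take along their glycoproteins, which probably catch on bacterial lectins. Albumin won't prevent that. The Env-deleted lot can even stick more than the Env-bearing lot, so the spreadsheet may be taking away too much.

I need a fresh run with those sites occupied. I'll add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to PBS with 2% BSA, once I've confirmed that our nanobody doesn't recognize mannose. I'll match the lots by p24, put each on both strains for 4–5 hours at 4°C, then wash, fix and count.

The lectin explanation is an inference from sparse evidence, so I'll run sugar-free twins. I'm looking for about fivefold less Env-deleted binding and little change in Env-bearing binding to the display cells. If background remains, I'll titrate the sugar.

Friday's answer will be display minus empty vector, both with Env-bearing particles in sugar, with all four percentages listed beside it.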